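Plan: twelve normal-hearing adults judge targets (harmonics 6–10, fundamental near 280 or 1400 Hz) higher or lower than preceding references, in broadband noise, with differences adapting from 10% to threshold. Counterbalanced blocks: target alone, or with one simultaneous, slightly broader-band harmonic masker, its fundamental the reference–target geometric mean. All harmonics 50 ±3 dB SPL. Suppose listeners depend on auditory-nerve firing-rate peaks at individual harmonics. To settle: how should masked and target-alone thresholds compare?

My first thought is that a second harmonic complex should fill the valleys between the target's firing-rate peaks and so remove the cue. That depends on where its components land, so I'll follow one harmonic through.

If the target is a small fraction d above the reference, the masker is about d/2 above it. At the starting difference of 10%, corresponding target and masker harmonics are about 5% apart, while neighbouring target harmonics are 11–17% apart. The masker then falls well into the valleys and flattens the pattern, so the opening trials could be hard, and some staircases could stall there.

As the difference shrinks, however, the masker moves with it. At a 2% difference, each pair is only 1% apart, far inside an auditory filter roughly 10% wide. Each pair produces one merged peak, with the valleys between pairs largely restored. With equal levels, that peak lies midway between masker and target, about three quarters of d from the unmasked reference, and always in the correct direction. A listener can judge the mixture without ever separating out the target.

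Could beating or level roving destroy this surviving cue? The rove shifts each merged peak between its two components, but both lie on the correct side of the reference. Beating makes the peak heights fluctuate, adding noise without systematically filling the valleys. The masker's extra harmonics obscure the target's edges, but they also shift in the correct direction.

I therefore expect masked thresholds to be only modestly higher, roughly 1.3 times target-alone thresholds from the geometry, and somewhat more with the added variability. That estimate is firmest at 280 Hz, since larger thresholds at 1400 Hz would allow more valley filling. A small masking effect would not count against dependence on rate peaks. To test that dependence, I would use maskers that stay between the target harmonics and carry no information about the answer, checking in an auditory-nerve model that the peaks really disappear.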